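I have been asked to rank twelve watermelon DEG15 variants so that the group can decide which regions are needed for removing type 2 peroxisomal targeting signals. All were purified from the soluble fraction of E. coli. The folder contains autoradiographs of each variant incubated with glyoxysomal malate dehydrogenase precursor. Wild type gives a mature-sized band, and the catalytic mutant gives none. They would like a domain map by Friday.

Before I rank anything, I need to know whether even the wild type performs native processing. The junction in this precursor is so susceptible that unrelated proteases cut it correctly, as does DEG15 acting as a general protease. My map could end up describing ordinary proteolysis. The catalytic mutant tells me which enzyme cuts, but cannot establish specificity.

The decision has to rest on thiolase and glyoxysomal citrate synthase precursors.

1. I will translate both with radiolabel and remove aggregates at 50,000 × g for 20 minutes. Malate dehydrogenase stays only as an indicator of proteolysis.
2. I will purify fresh enzyme and inspect it on a gel, since it degrades overnight at 4°C and again after size exclusion.
3. I will mix 10 µL each of enzyme and substrate, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA at 30°C, for three hours and overnight.
4. I will include buffer-only and inactive-enzyme lanes and mature size markers. Plant-derived dimer, if available, will confirm cleavability and set thresholds.
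5. Separately, I will incubate enzyme with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours for general proteolysis.

A batch passes only if both deciding precursors give discrete mature-sized products absent from the negative controls. Weaker processing with chelators would add confidence.

Everything may fail, even with calcium and calmodulin. I would then keep the criterion and build the map by complementing a deg15 knockout plant, retaining each variant's peroxisomal targeting signal. I would blot for precursor and mature thiolase and malate dehydrogenase, both of which depend on DEG15 in plants, with full-length enzyme as the reference. Any inactive variant must be shown to accumulate as protein.

The evidence covers one bacterial system and lacks a successful recombinant control, so our preparations might work, and these assay conditions still need validating.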